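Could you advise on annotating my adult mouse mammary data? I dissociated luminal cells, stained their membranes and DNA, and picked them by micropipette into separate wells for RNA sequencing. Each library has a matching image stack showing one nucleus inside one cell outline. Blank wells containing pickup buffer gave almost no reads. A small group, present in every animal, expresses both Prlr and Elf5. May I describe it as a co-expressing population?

Yes, go ahead. Mixed epithelial profiles are suspect when neighbors could have stayed attached and shared a barcode, which can make doublets far commoner than loading predicts. Your images show that each library came from one cell, so that explanation is excluded and a synthetic mixture test is unnecessary. The clean blanks also argue against ambient RNA.

Apply your normal quality filters, score cell cycle, run differential expression against both luminal types, and report the group's frequency per animal. Describe it as co-expressing. Calling it a progenitor would require lineage evidence.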